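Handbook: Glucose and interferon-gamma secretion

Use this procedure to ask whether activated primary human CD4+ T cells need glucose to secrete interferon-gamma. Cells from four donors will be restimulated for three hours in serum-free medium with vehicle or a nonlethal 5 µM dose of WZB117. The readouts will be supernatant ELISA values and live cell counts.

1. Titrate before collecting supernatants. In brief, serum-free assays of these cells, WZB117 depresses respiration even at 1 µM, yet stops glycolysis completely only at 100 µM. Lost secretion could therefore reflect reduced respiration. Labs get differing results, so check your donors' cells.
2. Record baseline oxygen consumption (OCR) and extracellular acidification (ECAR) in flux medium containing 1 mM glutamine without glucose, serum or bicarbonate.
3. Give separate wells vehicle or 1, 5, 12.5, 25, 50 or 100 µM drug, and record for 24 minutes. With glucose absent, falling OCR cannot reflect blocked import.
4. Add glucose to 1 g/L to drive glycolysis, then 2-deoxyglucose to 4.5 g/L to verify that the acidification is glycolytic.
5. Compare with time-matched vehicle. Require a largely blocked ECAR rise, preserved viability, and OCR that matches before glucose and is no lower afterwards. Glucose lowers OCR, so a selective blocker leaves it above vehicle.
6. Repeat under your restimulation conditions, since medium and timing may matter.
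7. Use a passing dose, remembering that other off-target effects remain possible. If none passes, try glucose withdrawal and add-back instead.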